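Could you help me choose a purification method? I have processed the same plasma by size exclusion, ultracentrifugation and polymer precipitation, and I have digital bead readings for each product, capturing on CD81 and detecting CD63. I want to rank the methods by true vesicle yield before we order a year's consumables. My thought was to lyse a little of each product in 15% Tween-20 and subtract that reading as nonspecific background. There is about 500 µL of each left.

Your readings count anything that carries CD81 and CD63 together, whether it is a whole vesicle or a shred of one. Tween-20 probably multiplies those shreds, and at 15% it can lift the signal two- to threefold. Your subtraction could then produce negative yields and put the best method last.

Get your background from extended sonication instead:

1. Reserve an untreated share of each product, and keep Tween-20 out of the shares to be disrupted.
2. Sonicate those cold, withdrawing samples at 5, 10, 20 and 30 minutes.
3. Run matched inputs with a blank, and work out (treated − blank)/(untreated − blank) from enzymes per bead.
4. Take the first time at which the curve flattens near zero, likely about 20 minutes. If you can, verify that each antigen remains measurable separately.
5. Within the linear range, subtract that reading from the untreated one. Correct for dilution, product volume and starting plasma volume, then rank.

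The evidence behind this is limited, so run the series on all three products. Investigate any that stays high before ranking it.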